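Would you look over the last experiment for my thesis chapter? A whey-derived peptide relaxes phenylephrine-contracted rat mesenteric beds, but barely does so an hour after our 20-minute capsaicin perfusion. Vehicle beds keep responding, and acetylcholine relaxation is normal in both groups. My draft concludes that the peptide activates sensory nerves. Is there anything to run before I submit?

Acetylcholine relaxation is the customary proof of selectivity, but prostanoids can sustain it after capsaicin-released CGRP has almost eliminated stimulated endothelial nitric oxide production. Your peptide may simply need nitric oxide.

Retest acetylcholine in companion capsaicin and vehicle beds at one hour, using 10 µM indomethacin plus sodium-substituted 70 mM KCl. Reduced relaxation with an intact SNAP response exposes the deficit. Then repeat your peptide comparison at matched phenylephrine tone, with indomethacin and 100 µM nitro-L-arginine given for at least 45 minutes. A surviving difference supports nerves. Otherwise, write "capsaicin-sensitive" and acknowledge both possibilities.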